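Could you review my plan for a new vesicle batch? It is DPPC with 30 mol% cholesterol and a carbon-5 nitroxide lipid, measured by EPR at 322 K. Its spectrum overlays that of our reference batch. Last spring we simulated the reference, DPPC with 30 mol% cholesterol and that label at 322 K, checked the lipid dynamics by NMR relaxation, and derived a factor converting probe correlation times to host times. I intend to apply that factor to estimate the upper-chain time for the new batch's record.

First match the calibration's conditions to the sample's. Yours have the same lipid, cholesterol fraction, label and temperature, so go ahead and use the factor.

Conversion becomes unreliable when a factor is carried between compositions. Adding cholesterol to simulated fluid DPPC slows a carbon-5 nitroxide roughly twofold, while the host segment becomes more ordered with almost no change in its time. A cone model with constant diffusion cannot bridge that gap, since it predicts a host speed-up. Order and time then need fresh, separate fits. You are making no such change, and the overlapping spectra support treating the batches alike.

The routine calculation is enough:

1. Retrieve the reference analysis. Its unit axes should be the normalised cross products of the nitroxide's two N–C bonds and of the host's two C–H bonds at sn-2 carbon 5.

2. Read off both effective times. Each is wτ1 + (1 − w)τ2, from fitting ⟨P2(u(0)·u(t))⟩ to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², with the curve followed to its plateau. Your factor is F = τ(host)/τ(probe).

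3. Fit the new spectrum with the settings used for the reference. Keep the same definition of correlation time that went into F, because a fitting program may report a diffusion coefficient instead.

4. Multiply the new probe time by F. Expect a host time several times shorter than the probe's, and essentially equal to the reference batch's host time.

5. Record it as a calibrated estimate, giving the composition and temperature. Include the uncertainty from both the spectral fit and the simulation's sampling.

The evidence on how probe and host times relate is limited, and different labs get different answers, so each system deserves its own check. Look over your existing NMR comparison to confirm that it covers the upper chain, and cite it in the record. This batch needs no new simulation.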